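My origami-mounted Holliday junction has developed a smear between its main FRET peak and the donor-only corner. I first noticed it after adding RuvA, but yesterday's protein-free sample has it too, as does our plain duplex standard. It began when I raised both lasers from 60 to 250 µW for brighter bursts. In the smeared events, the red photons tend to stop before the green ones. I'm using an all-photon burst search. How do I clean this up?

You are almost certainly bleaching the acceptor, or driving it into a dark state, partway through each transit. The molecule gives FRET at first and donor-only signal afterwards, so the burst averages out between the two. That explains the red photons stopping early, and the duplex result clears both RuvA and the junction.

For new measurements, go back to 60 µW. If you need more photons, run the duplex at 60, 100 and 150 µW and take the highest power at which the smear has not grown. Set the lasers separately, keeping the red around 30 to 60 µW, since it only needs to confirm that the acceptor is alive.

For the data you already have, try these in order, assuming your lasers alternate:

- Switch to a dual-channel burst search, which requires signal under both excitations and so ends the burst when the acceptor dies. Start with 10 photons in a 500 µs window and at least 50 per burst.
- Apply an ALEX-2CDE filter, starting with a cutoff around 10 to 15. Alternatively, compare the mean photon arrival times under green and red excitation and keep bursts where the difference is near zero.
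- Tighten the stoichiometry gate last, because on its own it misses molecules that bleach late in the burst.

Tune the filters on the duplex until it gives one peak, then use identical settings for every sample. Avoid filtering on changes in FRET within a burst, as that would also discard real conformer exchange in the junction.

If some smear remains at low power, add 1 to 2 mM aged Trolox to suppress blinking, then an oxygen scavenger such as nuclease-free PCA/PCD if needed. Keep the Trolox in, because removing oxygen alone lengthens dark states.

I would retake any 250 µW runs that you need for population fractions. High-FRET molecules tend to lose their acceptors sooner, so even a clean filtered histogram can undercount them.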